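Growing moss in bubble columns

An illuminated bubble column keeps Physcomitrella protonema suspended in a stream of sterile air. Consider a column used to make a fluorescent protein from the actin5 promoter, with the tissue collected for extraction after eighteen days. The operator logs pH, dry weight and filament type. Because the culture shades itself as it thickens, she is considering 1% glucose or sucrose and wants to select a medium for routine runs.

Product content can collapse while moss continues to form filaments. In lit actin5 cultures, either sugar at 1% can eliminate most recombinant protein within two to three weeks, and glucose offers little extra growth. Auxin also induces caulonema but tends to increase product, so filament type is a poor guide.

Run the column on sugar-free Knop medium, with and without 10 µM 1-naphthaleneacetic acid, in triplicate. Compare product per gram multiplied by fresh weight through to harvest. The sugar evidence is narrow, so check any proposed feed against sugar-free columns for the entire run.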